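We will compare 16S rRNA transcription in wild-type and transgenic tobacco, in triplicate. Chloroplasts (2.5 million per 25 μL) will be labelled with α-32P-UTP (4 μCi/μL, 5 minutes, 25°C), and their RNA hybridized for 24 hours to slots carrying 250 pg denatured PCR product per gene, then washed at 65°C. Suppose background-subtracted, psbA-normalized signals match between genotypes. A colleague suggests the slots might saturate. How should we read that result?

Suppose the genotypes really differ in 16S transcription, yet your triplicates agree and the backgrounds are clean. The step that could hide this is capture on the membrane, because the slot binds old, unlabelled RNA just as well as the RNA made during your five-minute pulse.

The amounts make that a serious concern. Assuming a product of about 500 bp, 250 pg offers at most 0.8 fmol of complementary strand. At a rough 10,000 to 100,000 ribosomes per chloroplast, 2.5 million chloroplasts bring 40 to 400 fmol of mature 16S rRNA. That is an excess of roughly fifty to several hundredfold, whereas a run-on assay needs the DNA to be in excess. Slow hybridization in a large volume could leave some sites empty, but over 24 hours you should expect substantial filling. Washing at 65°C won't help, since the competitor is a perfect match.

As the slot fills, its signal approaches a measure of the labelled fraction of 16S RNA. A plant with half the transcription and half the accumulated rRNA would then look just like wild type, and that pairing is plausible because transcription supplies the pool. A change in synthesis with an unchanged pool would still show. Normalizing to psbA doesn't fix this, because it has its own abundant unlabelled pool and its slot may also be filling. The counts can look modest throughout, so an unsaturated detector is no reassurance.

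Your colleague is probably right, and the match does not establish equal transcription. At most it suggests similar synthesis relative to the existing pool. Repeat with about 1 µg of DNA per slot, alongside a DNA dilution series, and confirm that halving the RNA input halves both signals. With saturated slots, the signal will barely move. Measure total 16S per chloroplast in both genotypes too, and compare transcription only where capture is proportional to input.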